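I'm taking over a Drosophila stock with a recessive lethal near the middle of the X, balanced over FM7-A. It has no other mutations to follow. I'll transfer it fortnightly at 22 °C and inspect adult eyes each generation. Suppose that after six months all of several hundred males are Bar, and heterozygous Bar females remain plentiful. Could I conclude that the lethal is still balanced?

Misreading Tubby would be the usual concern, but I'm scoring eyes.

That leaves my reliance on an old, rearranged stock, whose own faults could erase a class of offspring and imitate a mutation. FM7-A can do this: its essential X tip and rDNA lie on an unmarked fourth, and balancer sons without that chromosome die. This defeats schemes that replace both fourths or depend on exact ratios.

My job is ordinary X balancing, for which FM7-A works. Every breeding balancer male carries the necessary fourth, and I never select against it. Nor can its absence kill non-Bar sons, whose X has its own tip.

Heterozygous females with no non-Bar sons would therefore mean what they usually do. I'd record the lethal as still balanced and keep transferring the stock.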